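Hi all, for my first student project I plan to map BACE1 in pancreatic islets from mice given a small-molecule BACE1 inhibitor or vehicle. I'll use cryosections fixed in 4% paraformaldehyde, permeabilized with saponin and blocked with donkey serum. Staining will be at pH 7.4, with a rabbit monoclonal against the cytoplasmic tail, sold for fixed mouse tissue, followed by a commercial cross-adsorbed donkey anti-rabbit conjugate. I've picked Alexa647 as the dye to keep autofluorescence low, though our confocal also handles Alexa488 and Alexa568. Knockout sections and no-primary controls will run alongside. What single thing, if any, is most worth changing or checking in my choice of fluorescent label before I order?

The label has to be distinguishable from tissue background, remain fluorescent under the staining conditions and report BACE1 equally in both groups. Pancreatic autofluorescence, including that induced by aldehyde fixation, is generally strongest in the blue and green, so Alexa647 is better placed than Alexa488 or Alexa568. Lipofuscin in islet cells can emit into the far red, but it would affect the other channels too, and the no-primary sections will reveal it.

BACE1 resides partly in acidic compartments, which might suggest a problem with pH. However, fixed, permeabilized sections retain no pH gradients, staining is at pH 7.4, and Alexa647 is insensitive to pH over a broad range. Access is also unlikely to limit labeling, since the tail faces the cytosol, which sectioning and saponin expose, and all three dyes would be carried on an antibody of the same size.

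A more serious possibility is that the treatment interferes with detection. That would matter for a fluorescent probe binding the active site, where the inhibitor could compete and make the enzyme appear depleted. Here the antibody binds the cytoplasmic tail, across the membrane from the catalytic domain, and the dye is on the secondary. There is therefore no plausible direct competition between drug and label.

Finally, the conjugate could stick nonspecifically or recognize endogenous mouse immunoglobulin. A rabbit primary, a cross-adsorbed donkey secondary and donkey serum keep that risk low. The no-primary control will expose any remaining conjugate binding, while the knockout tests the specificity of the whole stain. Far-red emission is hard to see through the eyepieces, but the confocal detects it, and islets can be located by their morphology.

None of these risks warrants a change or an extra check. The Alexa647 conjugate can be ordered as planned.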